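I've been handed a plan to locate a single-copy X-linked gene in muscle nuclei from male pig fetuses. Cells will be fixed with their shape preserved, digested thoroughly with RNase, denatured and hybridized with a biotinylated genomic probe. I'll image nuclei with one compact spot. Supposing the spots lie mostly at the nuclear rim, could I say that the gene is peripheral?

One spot standing for one gene makes me ask whether the thing detected can leave the thing sought. When it can, the map shows sources in places they never occupied. PET scans put injected cells in bone that way, when only their released metal label has arrived.

The nuclear version needs a transcript that accumulates away from its gene. H19 RNA does so in fetal pig muscle, probably by moving, which is why its single spots give only RNA positions unless shown to coincide with the locus.

But my slides get RNase and denaturation, so the probe binds the chromosomal DNA itself. There is no travelling product to detect, and one spot is what a male's single X should give. I'll measure spot-to-rim distances as usual, compare them with random positions in the same nuclear volumes, and call the gene peripheral if the enrichment holds.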